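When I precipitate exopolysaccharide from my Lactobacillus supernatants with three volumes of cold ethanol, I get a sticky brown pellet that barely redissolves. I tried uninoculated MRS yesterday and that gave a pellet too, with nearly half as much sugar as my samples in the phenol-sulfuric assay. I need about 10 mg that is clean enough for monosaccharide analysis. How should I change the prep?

Change the medium first. Your blank shows that MRS contributes much of the sugar, largely as yeast extract mannans, which survive dialysis. Use a semi-defined version, replacing yeast extract, beef extract and peptone with 5 g/L yeast nitrogen base and 10 g/L Casitone, and add 20 g/L glucose sterilised separately to limit browning. Check growth in a small culture, then grow 1 to 2 L from a washed inoculum, since yields are often only tens of milligrams per litre.

Spin out the cells, add TCA to 10%, chill for two hours and centrifuge at 12,000 g for 20 minutes to remove protein. Precipitate the supernatant overnight at 4 °C with three volumes of ethanol. Redissolve the pellet in water while still damp, as dried pellets dissolve poorly. Reprecipitate, dialyse against water for two to three days (12 to 14 kDa cutoff, changing twice daily) and freeze-dry.

You want an off-white solid with little absorbance at 260 or 280 nm. Otherwise, treat with DNase and RNase, then proteinase K, and repeat the cleanup. Take uninoculated medium through everything, including the monosaccharide analysis, where mannose will reveal carryover.

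If your strain grows poorly, pass the complex MRS ingredients through a 10 kDa ultrafilter and make the medium from the permeate.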